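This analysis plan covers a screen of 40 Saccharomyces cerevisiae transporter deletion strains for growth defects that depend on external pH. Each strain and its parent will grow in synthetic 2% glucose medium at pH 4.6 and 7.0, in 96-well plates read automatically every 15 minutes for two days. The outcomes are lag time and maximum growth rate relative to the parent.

Contrasts will be interpreted only if pH holds without the medium itself impairing growth. Ammonium alone acidifies wells, urea alone alkalinizes them and can retard growth, and neutral citrate-phosphate extends lag even around 35 mM. All wells will therefore receive ammonium sulfate and urea at 2.5 g/L apiece, whose effects nearly cancel, permitting minimal buffer. Na₂HPO₄ and citric acid will be 9.4 and 5.3 mM for pH 4.6, and 16.5 and 1.8 mM for pH 7.0, in filter-sterilized medium. Because drift in microplates is unverified, spare wells will be measured at 0, 24 and 48 hours, and shifts exceeding 0.5 units flagged.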